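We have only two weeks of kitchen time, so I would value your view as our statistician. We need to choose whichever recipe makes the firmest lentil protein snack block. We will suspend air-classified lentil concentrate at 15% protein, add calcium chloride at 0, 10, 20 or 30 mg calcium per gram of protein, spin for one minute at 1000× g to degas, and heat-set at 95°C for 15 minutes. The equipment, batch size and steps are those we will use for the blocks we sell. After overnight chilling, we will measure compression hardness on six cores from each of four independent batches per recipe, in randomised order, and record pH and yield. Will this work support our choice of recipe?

Compression hardness on chilled cores is a direct measure of the firmness you care about, so the main question is whether those cores represent the blocks you will sell.

The spin deserves the closest look. Air-classified concentrate retains some starch and insoluble material, and your highest dose works out at 4.5 grams of calcium per litre, or roughly 110 mM, which is ample to aggregate lentil protein. A minute at 1000× g could settle some of that material, and by different amounts in different recipes. If this were a laboratory shortcut absent from production, it could give you the wrong winner. However, your commercial blocks will get the same spin in the same equipment at the same batch size, so any settling is part of what each recipe really produces.

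Calcium chloride will also tend to lower pH as calcium displaces protons from the protein, and it may make the gel expel water. Either could change hardness, which would complicate a claim about calcium bridging. You only need to know which recipe is firmest, though, and those effects will carry over into the product. Your pH and yield records will show whether extra firmness comes with a smaller block.

As for precision, the six cores average out variation within a block, while your replication comes from the four independent batches. Sixteen batch means leave twelve degrees of freedom for error, giving a 95% margin on a difference between two recipes of about one and a half batch standard deviations. If batches vary by 5%, for example, that is around 8% in hardness. Closer recipes might swap places, but choosing the runner-up would then cost you little firmness. Randomising the order keeps drift over the fortnight from systematically favouring one recipe.

Yes, I am confident that this work will support your choice among these four recipes, because it tests the real product for the property you want. Go ahead as planned.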